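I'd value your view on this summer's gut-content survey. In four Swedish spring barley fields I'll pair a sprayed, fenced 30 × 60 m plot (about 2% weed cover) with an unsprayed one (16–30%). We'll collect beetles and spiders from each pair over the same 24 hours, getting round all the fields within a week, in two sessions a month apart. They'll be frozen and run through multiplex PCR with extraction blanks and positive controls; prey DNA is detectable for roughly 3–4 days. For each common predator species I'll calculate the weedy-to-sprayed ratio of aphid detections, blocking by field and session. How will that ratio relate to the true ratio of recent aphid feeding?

Gut PCR scores a predator as positive if it has eaten aphid material recently enough for the DNA to survive, here about three or four days. The fraction testing positive therefore depends on both feeding and digestion, and one meal scores the same as several.

Digestion is what I would think about first, since it varies considerably with species and temperature. But you compare each species with itself, in the same field over the same 24 hours, so those effects are shared within a pair. Weather changes during the week, or between sessions, go into your blocks. Weeds could cool the ground a little, but both plots already lie under barley, and a degree or so would alter the detection window by only roughly 10%. That is too little to create or conceal a substantial difference. The fence also limits walking between treatments, so meals should mostly belong to the plot where you catch the predator.

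Provided you use positives per individual tested, your ratio should be a good estimate of the true weedy-to-sprayed ratio of predators that recently ate aphids, within sampling error. For example, 20% positive against 40% means that about half as large a share fed on aphids in the weedy plots. Report it as that share, since a ratio of meal numbers would lie further from one when most predators test positive.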